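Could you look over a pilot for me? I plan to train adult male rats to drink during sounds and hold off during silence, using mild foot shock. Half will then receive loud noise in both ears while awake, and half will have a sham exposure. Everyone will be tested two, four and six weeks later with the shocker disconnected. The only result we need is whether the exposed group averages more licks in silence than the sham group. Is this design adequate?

Yes, it is. Shock-free testing causes trouble when individual rats are called positive for exceeding a cutoff set at baseline. In sessions a week or more apart, even shams exceed that cutoff, although the evidence comes from few animals. You are comparing two groups tested on the same days, and applying no cutoff. Exposed rats as a group still lick more than shams over a few such sessions, and any rise that both groups share is accounted for by the comparison.

Here is how I would run it.

1. Build each session from 200 sound trials across five frequency bands and 50 silent trials, randomly mixed and lasting 8 seconds each. Reward every third lick during sound only.
2. Train with the lowest 1-second shock that breaks each rat's spout contact, typically 0.25–0.75 mA, sparing the first 2 seconds of silence. In final training, shock at most half of silent licks, up to ten per session.
3. Confirm that training has worked. Over four baseline sessions, rats should average at most one lick per silent trial in every band.
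4. Assign rats randomly to noise or sham exposure, and give both groups the same three shock-free sessions.
5. Score silent licks by the preceding band. Exclude lick-free runs that begin with a sound trial, because inactivity resembles suppression.
6. Calculate each rat's mean licks per silent trial, and compare the groups at matching times. Treat the rat as the unit of analysis and its sessions as repeated measures.
7. Check that licking during sound is unchanged and that hearing thresholds have recovered from their initial rise.

Report the group difference with its confidence interval, and describe an excess as tinnitus-like behavior, since licking cannot confirm what the animals hear. For this question, go ahead with the shocker disconnected.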